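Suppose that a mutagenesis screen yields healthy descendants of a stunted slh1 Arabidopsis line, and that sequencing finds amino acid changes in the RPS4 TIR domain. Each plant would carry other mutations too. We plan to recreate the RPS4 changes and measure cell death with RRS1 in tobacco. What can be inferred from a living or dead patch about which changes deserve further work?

Start from how the observations arise. The screen selects for reduced autoimmunity in Arabidopsis, whereas the leaf assay reports whether transiently expressed proteins kill tobacco. To reject a candidate because its patch dies, we must assume that every relevant defect also prevents that death.

That assumption is unsafe. A38V and L101F come from suppressed plants and abolish killing by the isolated TIR domain, but full-length RPS4 with either change still kills alongside RRS1. The pair alone can overlook about one in three suppressor-derived TIR substitutions. The fragment flags these as well as the others, so rejection must wait for its result.

Accordingly, express each change in GFP-tagged residues 1–250, with no partner or effector, next to the wild-type fragment. Also test the complete mutant with RRS1-SLH1 and with RRS1-R plus an effector. Because a lack of protein could explain a living patch, immunoblot at two days before scoring at three.

A failure confined to a normally accumulating fragment establishes lost autoactivity of that domain, while cause in the plant requires crosses. Advance candidates that fail in either format to those crosses.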